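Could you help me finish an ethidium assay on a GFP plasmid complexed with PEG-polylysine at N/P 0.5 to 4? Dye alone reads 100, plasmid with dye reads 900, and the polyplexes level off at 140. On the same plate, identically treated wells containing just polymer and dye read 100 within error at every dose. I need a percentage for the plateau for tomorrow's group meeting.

A hasty allowance for quenching would overstate how much dye reaches your DNA. Some polymers, including PNIPAm-graft-PEG-block-polylysine, can dim ethidium by around a quarter without DNA, and then each concentration needs its own polymer-plus-dye blank subtracted. Your DNA-free polymer wells equal dye alone at every dose, so that problem is absent.

Go ahead with the ordinary dye-only subtraction: 100 × (140 − 100)/(900 − 100) = 5%. Treat the other ratios the same way, and present the plateau as 5% relative dye accessibility, or 95% exclusion.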